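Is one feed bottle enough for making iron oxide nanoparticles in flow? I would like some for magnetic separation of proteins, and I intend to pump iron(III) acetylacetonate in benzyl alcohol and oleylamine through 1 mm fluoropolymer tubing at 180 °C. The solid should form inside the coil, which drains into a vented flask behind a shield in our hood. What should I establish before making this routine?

Check for clogging. Cerium acetate in those solvents plugs the tubing during ceria synthesis, and co-fed water prevents this even though it boils. Your coil could plug too, but iron chemistry needs its own test.

Confirm that your reaction tolerates water. Then run it with and without water added through an unheated T, using fresh tubing and matching total flow and precursor volume. Compare deposits, outflow, yield, crystal phase and size. Should both plug, try dilution or wider tubing. Keep one bottle if that flows and gives good particles, and use water if only that run succeeds.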